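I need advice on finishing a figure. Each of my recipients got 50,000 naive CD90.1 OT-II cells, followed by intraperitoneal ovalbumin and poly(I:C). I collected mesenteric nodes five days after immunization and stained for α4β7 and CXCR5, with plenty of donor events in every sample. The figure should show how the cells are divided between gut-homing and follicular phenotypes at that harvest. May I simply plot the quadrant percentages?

Yes, plot them as they are. Transfer size matters on day 3, when 50,000–200,000 OT-II cells produce a larger α4β7+ share in these nodes than 5,000 do. You harvested on day 5, by which time the shares are similar under your immunization. CXCR5+ and double-positive frequencies show no detectable dose dependence either. This figure needs neither a correction nor another cohort.

1. Select live CD4 singlets, then identify the donor population by CD90.1.
2. Place the α4β7 and CXCR5 boundaries with fluorescence-minus-one controls, and apply them consistently across samples.
3. Divide each quadrant's count by that animal's total donor count and multiply by 100. Add the two α4β7+ quadrants to obtain the overall gut-homing percentage.
4. Show one point per mouse, together with the mean and its confidence interval.

Put the cell number, adjuvant, route and harvest day in the legend. Keep the conclusion to the phenotype of node cells on day 5, since CXCR5 staining at this stage does not establish how germinal centers will develop.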